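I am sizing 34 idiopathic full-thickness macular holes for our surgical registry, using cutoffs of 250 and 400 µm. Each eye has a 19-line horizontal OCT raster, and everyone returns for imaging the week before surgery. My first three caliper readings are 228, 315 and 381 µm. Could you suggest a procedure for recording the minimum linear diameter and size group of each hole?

The usual approach is to measure the horizontal slice where the hole looks widest, but this tends to read low. Minimum linear diameter is the narrowest gap within the widest meridian. Holes are often oval, and that meridian lies off-horizontal roughly three times in four.

Use the return visit to measure it directly.

1. Acquire about 24 radial sections, manually centered on the hole, with a fixation target for the other eye. Reject decentered scans.
2. In the 1:1 µm display, choose the section where the hole is widest.
3. Measure its narrowest gap parallel to the pigment epithelium, avoiding any operculum.
4. Assign the group from that value without adjustment.

If someone misses the visit, add 45 to 50 µm to the raster reading for a rough equivalent. Your 228 µm hole is probably medium, 315 probably stays medium, and 381 is probably large. Record the raw value, scan mode and probable group together. The offset rests on limited evidence and varies widely between eyes, so check it against your own mean radial-minus-horizontal difference.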